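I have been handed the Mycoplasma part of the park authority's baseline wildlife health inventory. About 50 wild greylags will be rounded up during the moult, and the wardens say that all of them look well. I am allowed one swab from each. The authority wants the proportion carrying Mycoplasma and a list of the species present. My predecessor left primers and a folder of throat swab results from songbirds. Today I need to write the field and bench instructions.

A quick copy of the songbird routine would probably have me reporting that hardly any geese are carriers, even if half or more are. Goose mycoplasmas are associated with the cloaca and reproductive tract, and a goose need not be sick or farmed to have them there. Broad primers cannot amplify what the swab never touched. My most important instruction is therefore to sample the cloaca.

In the field, I will slide a sterile synthetic swab gently about 1–2 cm into the vent and turn it against the lining, because faeces alone are not the sample I want. Each swab goes into PCR-compatible preservative, then a cool box, then a freezer at −20 °C or colder by evening.

At the bench, I will begin with a genus-specific 16S rRNA PCR. Faeces can inhibit it, so a negative counts only if the internal amplification control works. Positives get the M. anserisalpingitidis PCR first, as I expect that species most often, and then the assays for M. anseris, M. anatis and M. cloacale.

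I must not throw out samples that fail all four. Geese also carry unnamed Mycoplasma, which belongs in an inventory, so I will sequence those 16S products. I will also sequence part of rpoB from several M. anserisalpingitidis positives to confirm the identification.

My table will show positives over birds tested, with a separate row for each host species and swab site. I will add that DNA detection does not show illness or spread.

How sure am I? The evidence is thin, largely from shot birds, and weaker for greylags than for white-fronted or bean geese. I trust which site is better more than I trust any expected rate. I will ask permission to swab both sites in a few birds, or in fresh hunted carcasses, and compare the cloaca-only positives with the throat-only positives.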